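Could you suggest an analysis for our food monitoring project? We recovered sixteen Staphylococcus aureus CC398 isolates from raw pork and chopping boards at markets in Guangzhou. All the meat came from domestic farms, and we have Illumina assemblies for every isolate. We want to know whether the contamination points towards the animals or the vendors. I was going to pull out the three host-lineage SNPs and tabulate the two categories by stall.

Sorting by those SNPs is customary, but here it could blame vendors for bacteria from pigs. They recognise only the classic Western livestock lineage. A separate Chinese animal-adapted clade, which includes pig MRSA, comes out as human, and it will do so on meat too.

I would first gather Chinese animal CC398 genomes, making sure to include methicillin-susceptible ones. Add regional worker and patient genomes and international references, then build a recombination-masked core tree with your sixteen. Overlay host, SCCmec, resistance genes, scn, chp and sak.

Give your table four columns. Classic livestock isolates have the livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group firmly with Chinese animal isolates and lack a complete immune evasion cluster, with tet(L) as useful support. Human-associated isolates group with human references and generally keep their immune evasion genes. Everything else is unresolved.

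Sampling is too thin for me to predict your proportions. Also, ancestry cannot show where contamination happened, since vendors may carry animal strains. For that, sample incoming carcasses and the vendors themselves.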